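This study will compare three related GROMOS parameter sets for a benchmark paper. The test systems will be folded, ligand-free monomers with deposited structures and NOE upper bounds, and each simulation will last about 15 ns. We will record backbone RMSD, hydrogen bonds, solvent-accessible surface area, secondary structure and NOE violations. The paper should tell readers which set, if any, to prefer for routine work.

At this run length, structural metrics depend more on the protein, and even on the starting velocities, than on the parameter set. We will therefore begin with five diverse proteins, each run three times per set under identical conditions, and tabulate within-protein differences for every metric.

If the leader changes between proteins, we will first try a larger panel. Its mixed-effects model will treat force field as fixed, and protein and nested replicate as random. We will control the false discovery rate across pairwise comparisons and refit without each protein in turn.

Separate scoring inflates NOE violations when runs visit different conformations. Alongside per-run scores, we will calculate R = ⟨r^−3⟩^(−1/3) for each proton distance r over all three runs, sum max(0, R − bound), and divide by the number of reported NOEs. Pooled scores will have no replicate term. Where one residue dominates, we will inspect it, rescore doubtful assignments as ambiguous with pseudoatom corrections for all sets, and give both scores.

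We will name a provisional favourite only if proteins and metrics agree. Otherwise, we will publish the trade-offs with effect sizes.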